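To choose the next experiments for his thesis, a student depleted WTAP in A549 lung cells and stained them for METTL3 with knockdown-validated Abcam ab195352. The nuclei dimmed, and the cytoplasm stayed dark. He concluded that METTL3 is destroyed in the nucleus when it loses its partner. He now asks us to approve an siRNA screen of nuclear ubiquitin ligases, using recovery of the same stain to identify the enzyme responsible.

The screen should wait, because relocation would produce the same pictures. Ab195352 stains nuclear METTL3 well but is nearly blind to the cytoplasmic pool, a weakness that knockdown validation cannot reveal. WTAP depletion can move METTL3 into that pool, so he may be seeking a ligase for protein that was never destroyed.

He should repeat the staining with Proteintech 15073-1-AP, diluted to distinguish control from METTL3-depleted cells in both compartments. In parallel, he should blot whole-cell, nuclear and cytoplasmic lysates with purity markers. His existing antibody detects both pools on denaturing blots. If possible, he should also express tagged METTL3 in METTL3-depleted cells and check that tag and antibody report the same shift. These checks matter because the antibody evidence comes from just one laboratory.

If cytoplasmic METTL3 rises while the total holds steady, the project should turn to transport or nuclear retention. If the total falls, degradation deserves a direct test, although it may accompany relocation. Any eventual imaging screen needs a stain shown to detect both pools.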